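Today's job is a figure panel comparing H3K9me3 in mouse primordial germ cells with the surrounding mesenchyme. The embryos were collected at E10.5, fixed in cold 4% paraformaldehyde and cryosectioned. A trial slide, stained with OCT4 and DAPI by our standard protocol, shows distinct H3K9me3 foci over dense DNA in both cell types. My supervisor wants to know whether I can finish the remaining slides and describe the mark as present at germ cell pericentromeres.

Is there any reason to change the protocol? The case I would worry about is E11.5, when routinely fixed germ cells can look stripped of H3K9me3 while the soma stains normally. There I would post-fix the slides for 30 minutes at 37 °C and confirm any difference in nuclear spreads.

These embryos are E10.5, however, and H3K9me3 does not need post-fixation at that stage. The trial slide fits, since the germ cell foci are plainly visible. I have no missing signal to explain, so the standard protocol will do.

I will thaw the remaining slides, wash in PBS, and block for 30 minutes at room temperature with 2% BSA and 5% donkey serum in PBS. The H3K9me3 and OCT4 antibodies will go on overnight at 4 °C, followed by secondaries and DAPI. Cryosections need no heat retrieval. I will image both cell types with the same settings and check that the signal overlaps dense DAPI across embryos. If the rest match the trial slide, I will report the mark as present.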